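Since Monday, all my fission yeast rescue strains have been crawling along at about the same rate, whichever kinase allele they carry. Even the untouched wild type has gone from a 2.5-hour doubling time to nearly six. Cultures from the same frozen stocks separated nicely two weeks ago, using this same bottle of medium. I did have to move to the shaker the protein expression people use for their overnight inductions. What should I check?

Check the temperature of that shaker first. Overnight protein inductions are often run at 16 to 20 °C, and a doubling time near six hours is about what I'd expect from fission yeast at the upper end of that range. Cold could also hide the differences between your alleles, either by limiting everyone's growth or by stabilising marginal kinase mutants.

I'd work through it in this order:

1. Measure the actual temperature. Leave a thermometer in a flask of water beside your cultures for an hour, rather than trusting the display. You want whatever you used before, presumably 30 to 32 °C.
2. Find out what happens overnight. Someone may turn it down after you leave, or a stored program may do so automatically. Ask the expression group, and leave a logger or min/max thermometer inside, since a daytime reading would miss this.
3. If the temperature holds, check the shaking. A lower speed, smaller orbit or timer that stops the platform can let cells settle and reduce aeration. Use about 200 rpm, with flasks no more than a fifth full.

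The quickest confirmation is to split one wild-type culture between this shaker and one verified at your usual temperature. Start at an OD600 of about 0.1 and read hourly for six to eight hours, allowing for some initial lag. If both stay slow, make fresh medium and restreak from the freezer, as the bottle could have deteriorated since it last worked.

If the shaker is cold and has to stay that way, use a shaking water bath, or compare the alleles by spotting serial dilutions on plates in a 30 °C incubator. Give fresh precultures at least a night in exponential growth at the right temperature before measuring again, and repeat the comparisons made since Monday.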